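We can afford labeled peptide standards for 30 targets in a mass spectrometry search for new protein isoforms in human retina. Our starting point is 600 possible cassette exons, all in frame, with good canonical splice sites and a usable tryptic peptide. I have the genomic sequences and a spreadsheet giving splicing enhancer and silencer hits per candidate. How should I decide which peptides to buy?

A standard is useful only if its exon is spliced in, so your purchase depends on ranking the exons well. Your spreadsheet cannot distinguish a candidate that stands out locally from one whose entire neighborhood has favorable motifs. Real exons generally differ from the adjacent introns, and most pseudo-exons do not. Rescore every candidate against its own flanks before spending anything, especially for silencers, which are a weak guide when counted in the exon alone.

Start with three sense-strand segments. One is the candidate with 3 bases cut from both ends. The others are intronic positions −120 to −21 before it and +7 to +106 after it, which avoid the splice signals. Flag candidates below 46 bases or with an intron below 126, because performance there is unknown.

Next, search each segment separately, preferably with hexamer lists that combine several sources. A base counts once however many matches touch it. Divide covered bases by total bases to get De for the exon and Di for the two flanks together. Compute (De − Di) / max(De, Di) once for enhancers and once for silencers, using zero when neither region has a match.

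Then test your code. Known exons should center near +0.25 for enhancers and −0.4 for silencers, while repeat-free pseudo-exons with good splice sites should center near zero. Begin by favoring enhancer scores above +0.14 and silencer scores below −0.22, and tune both by cross-validation. You can merge the scores with splice-site strength by logistic regression, but the benefit is not established, so compare it with exon-only scoring on withheld controls.

Judge anything overlapping an antisense Alu against Alu pseudo-exons. Even unspliced copies have exon-like silencer scores and could waste your budget.

Finally, check the leaders by RT-PCR on retinal RNA and buy peptides for the best 30 that are confirmed. Separation is only moderate, and young or seldom included exons can score weakly, so also consider candidates with independent transcript evidence.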